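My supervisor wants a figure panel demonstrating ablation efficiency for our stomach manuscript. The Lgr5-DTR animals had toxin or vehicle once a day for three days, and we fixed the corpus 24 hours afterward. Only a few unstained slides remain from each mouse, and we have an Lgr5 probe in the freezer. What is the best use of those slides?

Spend them on immunofluorescence for gastric intrinsic factor (GIF), which marks mouse chief cells. Score full-length glands in comparable areas, divide each mouse's GIF+ cells per gland by the vehicle average, and subtract from one. Success means that basal staining has almost vanished, with cell loss visible on a neighboring histology slide.

Your probe, like qPCR, could show undiminished Lgr5 despite thorough killing, since the remaining epithelium seems to switch the gene on. This rests on little evidence and labs disagree, so probe a spare section to check it in your tissue.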